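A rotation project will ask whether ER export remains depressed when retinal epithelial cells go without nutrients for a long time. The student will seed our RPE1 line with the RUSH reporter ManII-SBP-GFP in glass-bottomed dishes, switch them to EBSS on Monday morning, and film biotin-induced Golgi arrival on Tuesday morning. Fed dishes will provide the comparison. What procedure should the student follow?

The detail that matters is the full day in EBSS. By then this reporter is still delayed, although SLF-released ss-DsRed and endogenous ERGIC-53 have regained roughly their fed rates. RUSH alone would miss that recovery.

1. Add 2-hour starvation dishes. All three cargoes slow early, so these let you see recovery.

2. Time RUSH arrival after 200 nM biotin in every condition, remembering that the result includes uptake and unhooking.

3. Obtain FKBP-aggregated ss-DsRed and time its Golgi arrival after 50 µM SLF. Another RUSH construct is no substitute, as it would depend on biotin too.

4. Track endogenous SNAP-tagged ERGIC-53 building up at new peripheral sites, which gives an export proxy without any trigger.

5. If only RUSH lags, raise biotin substantially in fed and starved dishes, since either release or ManII transport could be slow. Closing the gap identifies release as limiting. Otherwise, test whether the delay follows ManII into the SLF system.

6. Call export generally depressed only if all three assays slow. Record a lone RUSH lag as specific to the cargo or assay.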